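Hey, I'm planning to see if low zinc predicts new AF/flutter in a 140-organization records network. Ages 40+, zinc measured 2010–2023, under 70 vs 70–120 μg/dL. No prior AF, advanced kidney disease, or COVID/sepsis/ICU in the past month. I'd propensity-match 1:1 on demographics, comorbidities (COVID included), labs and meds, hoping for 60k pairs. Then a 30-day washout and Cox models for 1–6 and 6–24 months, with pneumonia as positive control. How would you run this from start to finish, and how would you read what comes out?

Set the index date at the first qualifying zinc result, require a year of prior records, and take covariates only from before then. Include albumin, CRP, index year and healthcare use in the propensity score, and aim for standardized differences below 0.1. Apply the washout identically to both groups, start the second window with those alive and AF-free at six months, and recheck balance. Censor at death or last contact, check proportional hazards, and report absolute risks with death as a competing event.

Could low zinc simply mark being unwell? It falls with inflammation and low albumin, but your exclusions, matching and washout remove much of the acute effect. Any remainder should mostly inflate the early window. Chronic frailty could persist, which limits causal claims, but a marker of it can still predict AF, and prediction is your question.

Pneumonia should be more frequent with low zinc. That shows you can detect an expected association, though it doesn't exclude confounding. With 60,000 pairs and roughly 1–2% developing AF, you'd have about 1,200–2,400 events, enough to detect an overall hazard ratio of roughly 1.15–1.2.

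So run it, and give most weight to months 6–24. An excess confined to months 1–6 suggests underlying illness or extra monitoring, while tight intervals around 1 argue against useful prediction. A sustained excess, especially if greater at lower zinc, means low zinc predicts new AF/flutter among tested patients.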